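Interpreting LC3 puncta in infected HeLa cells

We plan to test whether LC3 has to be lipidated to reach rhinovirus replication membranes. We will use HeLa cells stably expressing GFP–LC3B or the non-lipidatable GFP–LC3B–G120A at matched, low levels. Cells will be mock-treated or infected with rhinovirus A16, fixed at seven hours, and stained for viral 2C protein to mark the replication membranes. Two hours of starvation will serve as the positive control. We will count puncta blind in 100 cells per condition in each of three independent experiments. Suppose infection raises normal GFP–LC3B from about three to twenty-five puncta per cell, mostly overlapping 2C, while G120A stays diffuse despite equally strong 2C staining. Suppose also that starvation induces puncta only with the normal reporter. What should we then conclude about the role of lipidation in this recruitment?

Before reading a diffuse mutant as unable to reach the membranes, I would ask what else might be occupying them. Your images show only tagged protein, and these HeLa cells also contain endogenous LC3 with all the machinery to lipidate it. Suppose replication sites accept either form but prefer the lipidated one. The normal reporter would join that favored pool and form puncta, while G120A could be crowded out. That is exactly your predicted result, with no strict need for lipid. Equal 2C staining argues against poorer infection, and starvation validates the reporters, but neither addresses this possibility.

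The result would therefore leave the requirement for lipidation undecided. The deciding experiment is to express each reporter in ATG5 knockout cells alongside the parental line, with and without infection. Check that LC3-II is absent from the knockout, and score overlap with 2C so that aggregates do not mislead you. If both reporters now gather at replication sites, lipidation is dispensable. I would call it required only if those sites still form and both reporters stay away.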